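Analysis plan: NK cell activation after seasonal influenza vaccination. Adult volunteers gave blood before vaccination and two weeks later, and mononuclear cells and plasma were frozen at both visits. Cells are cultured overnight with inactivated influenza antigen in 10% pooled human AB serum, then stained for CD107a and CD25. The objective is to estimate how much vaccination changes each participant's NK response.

These signals arise largely because pooled serum already contains anti-influenza IgG, so both barely move after vaccination. CD25 depends on IgG and type I interferon, but not detectably on IL-2.

Our primary cellular endpoint will therefore be IFN-γ, measured in intact and protein G-depleted portions of one serum lot. Within each medium, we will subtract unstimulated controls, calculate week two minus baseline, and stratify by cytomegalovirus status.

For antibody effects, we will compare CD107a on identical baseline cells given each donor's pre- and post-vaccination plasma, separately by vaccine type. Intramuscular vaccination can raise it, but laboratories disagree, so check the direction in a pilot.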